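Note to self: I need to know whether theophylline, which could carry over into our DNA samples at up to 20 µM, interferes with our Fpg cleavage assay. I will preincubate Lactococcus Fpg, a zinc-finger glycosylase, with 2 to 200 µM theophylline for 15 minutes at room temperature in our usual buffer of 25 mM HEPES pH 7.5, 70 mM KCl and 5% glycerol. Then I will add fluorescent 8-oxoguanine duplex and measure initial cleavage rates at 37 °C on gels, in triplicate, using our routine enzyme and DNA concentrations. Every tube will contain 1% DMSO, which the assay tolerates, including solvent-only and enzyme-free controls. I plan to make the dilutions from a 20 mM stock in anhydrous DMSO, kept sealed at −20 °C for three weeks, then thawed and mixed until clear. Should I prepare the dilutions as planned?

My highest concentration, 200 µM, is a hundredfold dilution of the stock, which gives exactly 1% DMSO. Making the lower concentrations from serial dilutions in DMSO keeps the solvent matched, and the series reaches ten times the worst carryover. Could the stock be weaker than its label? Theophylline is a stable compound, and three weeks sealed and frozen in dry solvent gives it little opportunity to degrade. Freezing can leave solute unevenly distributed, but mixing until clear deals with that. Nor should it precipitate in the assay, since it dissolves in water to tens of millimolar.

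The zinc finger deserves a thought, because Fpg needs it to bind DNA and theophylline can coordinate metals through a ring nitrogen. However, that zinc is held tightly by four cysteines, and a weak ligand at 200 µM is very unlikely to remove it in 15 minutes. Theophylline is also mostly uncharged at pH 7.5 and far too dilute to shift 25 mM HEPES or the ionic strength. If it does slow the enzyme, perhaps by occupying the pocket that recognizes a damaged purine, that is the interference I am trying to detect.

Could the measurement mislead me? Theophylline absorbs near 270 nm, well away from the visible wavelengths used for ordinary DNA labels, and I am comparing cleaved and intact bands after separation on a gel, so an optical artifact is implausible. Any activity Fpg loses simply by standing at room temperature will also be lost in the solvent-only tubes, while the enzyme-free tubes will reveal background strand breakage. A weak competitive inhibitor could be masked by saturating DNA, but I want to know whether our routine assay is affected, so our routine concentrations are the right ones.

I expect little or no effect at 20 µM, although only the rates can settle that. I am confident that the design will reveal any interference large enough to matter, and fresh stock would add nothing. I will prepare the dilutions as planned.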